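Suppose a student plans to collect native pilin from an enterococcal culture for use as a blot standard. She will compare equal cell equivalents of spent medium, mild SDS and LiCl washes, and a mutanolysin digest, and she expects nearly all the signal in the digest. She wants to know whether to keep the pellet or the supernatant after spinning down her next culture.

Fractionation shows which treatment recovers a protein, but recovery after wall digestion does not reveal what held it there.

**1. When does that limit cause trouble?**

It matters when someone takes wash resistance and release by mutanolysin as proof of a covalent link to peptidoglycan. A pilus subunit can behave that way in enterococci that have no sortases. An anchoring claim therefore calls for a sortase-null strain run beside the wild type, with a shift into the mutant's medium or washes as the supporting evidence.

**2. Does this student need that extra strain?**

She does not. Her question is only whether the pilin stays with the cells or enters the medium. Cell-associated protein spins down whether or not it is covalently attached, so ordinary fractionation of her own strain gives the answer.

**3. What should she do with the expected result?**

A strong digest band with little in the matching amount of medium means that the recovered pilin is mainly with the cells. She should keep the pellet and digest it to obtain her standard.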